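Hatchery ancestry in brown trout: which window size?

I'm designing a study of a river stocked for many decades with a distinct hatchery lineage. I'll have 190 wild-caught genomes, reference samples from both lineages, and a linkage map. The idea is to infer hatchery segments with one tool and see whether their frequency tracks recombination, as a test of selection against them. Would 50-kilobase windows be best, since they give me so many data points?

A quick run could give you a tiny p-value for a pattern that belongs to your tool. With Neanderthal ancestry in Europeans, different tools agree well above several megabases but only weakly at tens to hundreds of kilobases, and some correlate negatively with recombination at the finest scales. More windows would not cure the same trouble in trout. Whether trout share that boundary is an open question, so let your data set the scale.

Above all, run a second tool on the same fish. Make frequency maps from both mean probabilities and thresholded calls, and interpolate them and recombination onto an even grid. Apply a maximal overlap Haar wavelet transform, which separates variation by distance. At each scale, correlate the maps with each other and with recombination. Weight chromosomes by length, and drop one at a time for error bars.

Before interpreting a negative fine-scale value, run both tools on hybrids simulated without selection using your linkage map. A negative value found in the calls but absent from the true ancestry exposes bias.

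Use 50 kilobases if the tools agree there and the recombination result holds across maps. If not, begin by trying only the scales that pass.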